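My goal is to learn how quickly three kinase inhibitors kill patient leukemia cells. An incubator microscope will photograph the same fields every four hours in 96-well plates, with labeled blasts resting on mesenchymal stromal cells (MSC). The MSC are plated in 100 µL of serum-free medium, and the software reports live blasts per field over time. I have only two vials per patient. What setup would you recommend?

Protect the monolayer first. Blasts introduced in fresh medium can open holes in it within a day and then form mixed aggregates. Cells that vanish into those aggregates could be scored as killed, distorting your time courses.

Start spare MSC dishes about six days early. Three days before the thaw, when they are around 70% confluent, wash with PBS and feed with serum-free assay medium. Plate washed MSC for imaging in fresh assay medium on the eve of the thaw.

Harvest and centrifuge the three-day medium just before use, and take up the blasts in the undiluted supernatant. Leave the 100 µL in each well and gently add 50 µL of suspension, for a conditioned fraction of one third. Wait 24 hours before dosing.

Detachment should become less frequent, although it can still happen, so review the movies and repeat badly affected runs. Early viability may dip slightly, while final drug responses appear unaffected. Your format and kinetic readout are untested, so split several samples between fresh and conditioned medium and compare curves from intact layers.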